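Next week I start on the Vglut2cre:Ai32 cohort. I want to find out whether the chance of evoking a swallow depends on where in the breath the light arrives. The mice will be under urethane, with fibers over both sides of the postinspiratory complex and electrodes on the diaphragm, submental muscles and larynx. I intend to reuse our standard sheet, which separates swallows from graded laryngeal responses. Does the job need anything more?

These traces arise when light excites ChR2-bearing neurons, which either set off the swallow sequence or drive laryngeal activity that tracks the pulse. Once a swallow starts, it runs its own course, with the submental peak leading. Our sheet covers both outcomes.

When would it let me down? I remember that urethane-anesthetized mice with reduced, uneven viral expression at this site can give something that resembles a swallow, except that the laryngeal peak comes first and the burst stretches with the light. In a cohort like that, calling every paired burst a swallow could inflate my probabilities, and I would set the reversed events aside as ambiguous.

But my mice inherit their ChR2 through Ai32, and no virus is involved. The standard two-way split is known to hold in Vglut2cre:Ai32 animals, so sharing the site and anesthetic gives me no reason to redesign the scoring.

I'll keep the sheet as it is, bin the trials by respiratory phase, and calculate swallow probability in each bin.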